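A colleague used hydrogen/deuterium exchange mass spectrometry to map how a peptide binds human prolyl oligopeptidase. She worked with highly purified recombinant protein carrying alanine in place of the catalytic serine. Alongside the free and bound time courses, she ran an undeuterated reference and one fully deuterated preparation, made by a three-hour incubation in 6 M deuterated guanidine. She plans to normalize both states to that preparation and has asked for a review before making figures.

Her plan is sound. This preparation can cause trouble when the protein is an active protease, which may cleave itself even in guanidine and lose peptides containing its target residues. That situation calls for one control inhibited before unfolding and another without inhibitor to supply the catalytic peptide. Her protein, however, lacks the serine that attacks the peptide bond. It is catalytically dead, so the ordinary control is appropriate and an inhibited partner is unnecessary.

She can complete the work by the standard procedure.

1. Confirm that the control was diluted into deuterated buffer containing reductant and 6 M deuterated guanidine. Its final deuterium fraction should equal that of the labeling reactions, because a mismatch would bias every percentage.
2. Confirm that the incubation lasted about three hours at 25 °C near neutral pH, allowing the unfolded chain to exchange.
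3. Check that it was quenched like the timed samples, for example at pH 2.5 with 2 M guanidine and 20 mM DTT. Digestion, chromatography and handling times should also match, so that the control loses label to the same extent.
4. Match each peptide to the undeuterated reference, inspect its isotope envelope for interference, and measure its centroid in each sample.
5. Calculate percent uptake as 100 × (m − m0)/(mFD − m0). Here m is the labeled centroid mass, m0 is the undeuterated mass and mFD is the fully deuterated mass. The same mFD serves the free and bound states.
6. Report any peptide without a usable control signal as uncorrected uptake, clearly marked. It can still be compared between states.

She can then plot the two time courses for each peptide and judge their differences against the variation among replicates. Nothing in her description calls for remaking the control.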